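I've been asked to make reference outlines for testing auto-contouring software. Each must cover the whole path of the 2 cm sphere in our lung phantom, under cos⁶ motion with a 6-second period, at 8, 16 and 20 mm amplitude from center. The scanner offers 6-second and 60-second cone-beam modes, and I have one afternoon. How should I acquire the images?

I need to capture places that the object hardly spends any time in. With just one cycle per acquisition, such places are seen over a narrow range of angles, and reconstruct as dim smears. For me, that means the inhale end. Fast-scan references would be too short, and I'd end up rewarding software that misses the motion.

I can't treat that as a small trim, either. For this sphere, the 6-second contour agrees with the 4DCT maximum intensity projection up to 10 mm, but by 15 mm it has collapsed to about 1.2 times the static volume, 40% of the envelope or less. Two of my three settings would give about 5 cc.

I'll use the 60-second mode throughout, threshold at −600 HU, and remove artifacts in one lung window. The outlines should approach 9, 14 and 17 cc.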